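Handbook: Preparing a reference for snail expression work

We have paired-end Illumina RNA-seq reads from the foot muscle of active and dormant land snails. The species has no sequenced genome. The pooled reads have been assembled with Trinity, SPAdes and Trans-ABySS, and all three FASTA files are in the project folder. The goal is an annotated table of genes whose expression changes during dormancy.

Choose the reference using both RSEM-EVAL and TransRate, and settle disagreements with separate measures of gene recovery and redundancy. Duplicates and fragments both divide a gene's reads among contigs.

1. Remove contigs under 200 bases and score with identical reads, so that candidates are comparable.
2. Compare the rankings, because either score alone largely predetermines the winner. RSEM-EVAL rewards completeness and tolerates duplication and misassembly despite its size penalty. TransRate rewards correct, lean assemblies but tolerates fragments. Labs' results vary, so check whether your rankings agree or reverse.
3. Count complete BUSCOs and known proteins nearly covered by one contig, since pooled coverage hides fragmentation. Discard clearly fragmented or incomplete candidates.
4. Among similarly complete candidates, take the one with the fewest duplicated BUSCOs and lowest TransRate uncovered-base fraction. Compare them with each other, because real isoforms also raise duplication.
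5. If only redundant candidates remain, cluster and reevaluate. Accept lower duplication with complete genes retained, even if RSEM-EVAL worsens.
6. Inspect contigs matching unrelated proteins, because chimeras mislead annotation. Record both scores and your trade-off, then quantify.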